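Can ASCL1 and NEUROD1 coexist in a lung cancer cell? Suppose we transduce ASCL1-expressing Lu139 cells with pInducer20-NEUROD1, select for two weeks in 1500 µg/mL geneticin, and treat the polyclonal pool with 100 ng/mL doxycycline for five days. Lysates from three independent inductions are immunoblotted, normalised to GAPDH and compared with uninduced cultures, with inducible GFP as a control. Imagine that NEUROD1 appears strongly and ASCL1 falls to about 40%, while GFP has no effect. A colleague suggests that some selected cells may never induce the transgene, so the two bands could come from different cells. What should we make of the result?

I need to separate what happened in the culture from what happened in each cell. A lysate averages over the pool, so ASCL1 at 40% could mean that every cell keeps 40% alongside NEUROD1. It could equally mean that 60% of cells express NEUROD1 and lose ASCL1 entirely, while the rest remain unchanged. Those give opposite answers about coexistence and the same blot.

Is a non-inducing fraction of roughly 40% realistic after such strong selection? In pInducer20, resistance is driven by a constitutive promoter, while NEUROD1 depends on a separate doxycycline-responsive one. Geneticin therefore selects for the vector without selecting for inducibility. Integration site, silencing and transactivator level vary across a polyclonal pool, and a substantial fraction of weak responders or non-responders is quite plausible. If NEUROD1 slows growth, they also gain ground over five days. For example, an initial 20% becomes about 40% if it expands roughly 2.7 times as much as the rest.

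The controls do not resolve this. A strong NEUROD1 band can come from a subset of cells, and repeated inductions of the same pool reproduce the same mixture. GFP shows that doxycycline and induction alone do not lower ASCL1, but it reports on a different pool. Nor would I attribute the remainder to old protein, because ASCL1 turns over quickly relative to five days.

I would conclude that inducing NEUROD1 lowers ASCL1 in the population, but the colleague is right that this does not demonstrate coexistence. That needs a single-cell measurement. I would co-stain both proteins by immunofluorescence or intracellular flow cytometry, with uninduced and single-stain controls, at an early time and on day five. ASCL1 persisting in clearly NEUROD1-positive nuclei would show coexistence under forced expression. ASCL1 confined to NEUROD1-negative cells would indicate mutual exclusion, with the 40% reflecting cells that escaped induction.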